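A drug modeller would naturally assume that the best receptor model reproduces a ligand's crystal pose. Yet enforcing this can eliminate the best model for screening, possibly because a pocket shaped around an odd pose suits other compounds.

Veterinary microbiologists similarly expect *Campylobacter fetus* subspecies *venerealis* not to grow on 1% glycine. Some isolates seem slightly more tolerant, and receive the wrong name. Each field has mistaken a common trait for a necessary one.

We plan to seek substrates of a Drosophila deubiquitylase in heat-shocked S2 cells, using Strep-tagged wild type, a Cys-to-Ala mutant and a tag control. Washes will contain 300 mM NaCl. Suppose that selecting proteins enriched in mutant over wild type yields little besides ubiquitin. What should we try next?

Match the parts before scaling up.

| Required trait | What may be lost |
|---|---|
| Crystal pose | A useful model |
| Glycine sensitivity | A tolerant *venerealis* isolate |
| Preference for mutant | A substrate bound only by wild type |

An empty list could thus be misread as an absence of substrates. Human UCHL3's mutant loses its substrate Ku80, probably through clogging with free ubiquitin, and the fly enzyme might behave similarly.

Blot the pulldowns for ubiquitin, where strong mutant-specific bands at 8–17 kDa would support that suspicion. Then reanalyse wild type against tag, at twofold enrichment and a 5% false discovery rate. Keep consistent binders that the mutant lacks, and test their ubiquitylated forms with recombinant enzyme.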